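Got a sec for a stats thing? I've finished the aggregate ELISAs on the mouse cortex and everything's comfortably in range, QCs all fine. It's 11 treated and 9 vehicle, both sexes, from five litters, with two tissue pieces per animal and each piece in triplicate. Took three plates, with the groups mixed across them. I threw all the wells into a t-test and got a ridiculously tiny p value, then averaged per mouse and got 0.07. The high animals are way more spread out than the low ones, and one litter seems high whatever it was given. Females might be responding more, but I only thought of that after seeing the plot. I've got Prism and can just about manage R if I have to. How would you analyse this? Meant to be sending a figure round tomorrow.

Use one value per mouse, log-transform it, and fit treatment with litter and sex as covariates. Your n is 20 animals, so the tiny p value from pooling wells is invalid.

1. Average the triplicates, then the two pieces, using concentrations from each plate's own curve. Take logs, since the spread grows with the mean.
2. In R, run `fit <- lm(log(value) ~ treatment + factor(litter) + sex, data = d)`, with vehicle as the reference level. Prism's multiple linear regression also works. Litter adjustment handles your high litter, provided most litters contain both treatments.
3. Use `exp(coef(fit))` and `exp(confint(fit))` to get the treated/vehicle ratio and its 95% interval, and check the residual plot.
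4. With mixed plates and good QCs, plate can stay out. If the QCs show a shift, add it as a sensitivity check.
5. Treat the female response as exploratory. Test a treatment-by-sex interaction rather than comparing separate p values, and expect little power.

For tomorrow, plot one dot per mouse on a log axis, coloured by litter and shaped by sex, with the ratio and interval alongside. Settle on this model before seeing its p value, and mention that it followed an unadjusted per-mouse test giving 0.07. If the interval includes 1, call the result inconclusive and say what effect sizes remain plausible.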